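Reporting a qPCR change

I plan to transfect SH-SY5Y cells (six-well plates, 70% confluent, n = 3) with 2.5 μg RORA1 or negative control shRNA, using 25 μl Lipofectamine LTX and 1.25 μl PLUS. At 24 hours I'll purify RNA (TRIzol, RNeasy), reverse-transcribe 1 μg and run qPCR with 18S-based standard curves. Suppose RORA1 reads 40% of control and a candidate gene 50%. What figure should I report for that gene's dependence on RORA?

The measured RNA starts in a mixture of cells, only some of which received the plasmid. A RORA1 reading of 40% could mean nearly complete silencing in 60% of cells or partial silencing in more of them. Untransfected cells dilute both changes, while cells killed by the generous lipid dose are discarded with the medium. Existing RORA protein and candidate transcripts must also decay, so the response at 24 hours may be incomplete.

Within the surviving cells, could the hairpin lower messenger RNA generally, making any gene look like a target? Stable 18S rRNA would not reveal such a loss. However, the control receives the same lipid, DNA and hairpin load, so shared stress largely cancels. Explaining the result this way would require the RORA1 hairpin alone to halve the bulk mRNA pool within a day, which is unlikely in comparably healthy cultures. A stable reference mRNA would expose that, while a second hairpin would address a narrower, sequence-specific effect on the candidate.

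During purification, TRIzol leaves most DNA and protein outside the aqueous phase, and RNeasy loses mainly small RNAs. Both transcripts and 18S are retained, with no reason for recovery to differ between treatments. Reverse transcription copies only part of each RNA and should include random primers, since 18S lacks a poly(A) tail. Those gene-specific yields cancel in the ratio to control, provided amplification efficiencies are accounted for and 18S is diluted into range.

The last step is arithmetic. Dividing the 50% fall by the 60% knockdown gives 83%, but calling that dependence assumes that protein tracks mRNA and that the gene responds linearly and has reached steady state. None of these is measured.

The figure to report is therefore the observed one: candidate expression fell by 50%, to 0.50 of control after 18S normalization, at 24 hours with 60% knockdown of RORA1 mRNA. This supports positive regulation by RORA, whether direct or indirect, and should not be rescaled to complete knockdown.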